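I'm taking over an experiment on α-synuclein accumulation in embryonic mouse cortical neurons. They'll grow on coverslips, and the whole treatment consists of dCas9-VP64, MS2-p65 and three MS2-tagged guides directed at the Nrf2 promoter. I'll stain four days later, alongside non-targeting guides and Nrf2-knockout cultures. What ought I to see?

I'm turning on a defence in fragile cells, so could the means of doing it undo the good? That is the suspected trouble with tBHQ. In de-repressed neurons it can induce Nrf2 targets without lowering α-synuclein, possibly through its own oxidative stress. Comparing Jun induction at matched Nrf2 activation therefore favours nanomolar CDDO-TFEA, which does lower it.

But that conflict needs a reactive chemical activator in the dish, and mine contains none. The guides raise Nrf2 transcription directly, so I have no compound to titrate or replace. I'll run the experiment as written, expecting less accumulation at four days with the Nrf2 guides than with the non-targeting ones, and no such difference in the knockouts.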